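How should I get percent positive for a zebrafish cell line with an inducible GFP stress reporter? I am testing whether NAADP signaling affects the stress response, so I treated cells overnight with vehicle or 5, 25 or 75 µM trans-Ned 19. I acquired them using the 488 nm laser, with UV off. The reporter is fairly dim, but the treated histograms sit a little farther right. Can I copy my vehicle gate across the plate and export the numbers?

Only do that after showing that the drug leaves GFP-negative cells where they were. Trans-Ned 19 is fluorescent, and although its excitation is around 350–365 nm, it can appear in the GFP detector with UV off. Negative cells then drift over the vehicle gate as the dose increases, and replicates will agree because they share the bias. For a normally distributed population, a shift of one standard deviation turns a 0.5% tail into about 6%, which matters with a dim reporter.

The observation comes from a single laboratory and there is no universal correction, so measure it on your cytometer.

1. Plate the parental line, which lacks GFP, beside the reporter line. Give both vehicle and 5, 25 and 75 µM drug, keeping stimulation, timing, washes and acquisition identical.
2. Keep the UV laser and its channels unused, and inspect all other detectors for drug signal.
3. Draw four gates, each at the 99.5th percentile of one parental sample. Apply each only to reporter cells at the same dose. This is the step that matters most.
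4. If you report brightness, subtract the corresponding parental median using linear values, since positive cells carry the drug too.
5. Put the vehicle gate on each treated parental sample to find its false-positive fraction, f. Correct the vehicle-gated reporter fraction as (observed − f)/(1 − f). This should roughly agree with step 3, although it assumes true positives exceed the gate, which very dim cells may not.

If an increase survives, confirm it with a readout such as qPCR of the endogenous gene and with another antagonist. BZ194 is an option at roughly tenfold higher concentrations. Track division too, since doses that arrest growth are not comparable with those that permit it.

Your current plate lacks these controls, so its small shift is unresolved until you repeat it.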